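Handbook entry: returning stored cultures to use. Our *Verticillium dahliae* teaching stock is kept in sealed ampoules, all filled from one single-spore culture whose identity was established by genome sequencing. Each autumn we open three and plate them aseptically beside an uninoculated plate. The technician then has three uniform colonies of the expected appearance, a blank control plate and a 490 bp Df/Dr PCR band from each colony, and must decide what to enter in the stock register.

Bands like these arise when the primers find suitable sites in the fungal ITS region. *V. dahliae* supplies such sites, but the lookalike *Gibellulopsis nigrescens* can yield the same product, as can *V. isaacii* and *V. longisporum* A1/D1. An unknown isolate from a plant or soil therefore needs its ITS sequenced and placed among trusted references. These ampoules, however, hold one strain already identified by sequencing, so the routine check is enough.

1. Match each ampoule to its batch record, because the name rests on descent from the sequenced culture.
2. Check that growth is uniform and the uninoculated plate is blank, because handling can introduce contaminants.
3. Verify that the positive control amplified and the no-template control did not. This shows that the reaction worked without stray template in the reagents.
4. Enter the cultures as *V. dahliae* under the existing strain number. New sequencing is unnecessary because no unknown fungus is being named.
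5. File the gel image with the genome record, so that the next user can trace the identification.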